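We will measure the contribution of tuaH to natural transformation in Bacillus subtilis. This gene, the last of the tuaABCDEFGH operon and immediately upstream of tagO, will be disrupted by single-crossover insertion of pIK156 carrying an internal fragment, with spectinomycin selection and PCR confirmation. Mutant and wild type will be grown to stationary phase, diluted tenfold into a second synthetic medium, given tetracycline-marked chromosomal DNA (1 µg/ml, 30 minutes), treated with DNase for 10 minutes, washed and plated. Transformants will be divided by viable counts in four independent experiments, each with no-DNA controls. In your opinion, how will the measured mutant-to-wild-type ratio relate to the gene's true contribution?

The number begins with donor DNA binding to the competent minority of cells. DNA still outside at 30 minutes is destroyed by DNase, while internalised strands either recombine or are degraded. Recombinants must then survive washing and express resistance. Washing losses largely cancel against viable counts, and the 40 minutes before washing allow both strains similar time for expression.

The first risk is that the insertion also reduces tagO expression, since a teichoic acid defect could be credited to tuaH. However, tagO has its own promoter, which an insertion within tuaH leaves intact. Serious depletion would also show as slow growth and swollen, clumped cells, so a hidden effect large enough to dominate is unlikely.

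The second is loss of the disruption, through excision between the duplicated fragments or replacement by donor tuaH. Excision is rare, and spectinomycin in the starter culture keeps revertants scarce. Replacement should affect only a small minority of transformants and occurs after uptake, too late to rescue that step.

The measured ratio should therefore approximate the true contribution of tuaH under these conditions. A ratio of 0.3, for example, would mean that losing the gene removes about 70% of transformation, without identifying the affected step. Ectopic complementation would confirm the attribution.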